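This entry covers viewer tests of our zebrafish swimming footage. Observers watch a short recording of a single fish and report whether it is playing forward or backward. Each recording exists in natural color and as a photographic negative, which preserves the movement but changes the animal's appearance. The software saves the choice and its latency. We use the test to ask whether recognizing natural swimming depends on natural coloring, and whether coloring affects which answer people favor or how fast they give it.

1. Put natural and negative recordings in separate blocks, changing only at a break. This is the most important step. A negative looks obviously wrong, so in a fully shuffled session observers may partly report whether the picture looks normal when asked about its motion. Switching appearance may also slow them unevenly. Either could pass for an effect of coloring on motion perception.

2. Have half the observers begin with negatives and half with natural color. Otherwise practice and tiredness are confounded with appearance.

3. Randomize direction inside each block, using equal numbers of each, so that neither answer is more often correct.

4. Use the same recordings in both blocks. Some contain distinctive events, such as a sudden dart, that may give direction away, so log these too.

5. Take the answer after playback finishes to keep exposure equal.

6. Separate discrimination from preference for every observer and appearance. Let H be the fraction of forward recordings labeled "forward" and F the fraction of backward recordings so labeled. Calculate d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2, with z the inverse cumulative normal. A negative c means the observer favors "forward".

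7. Compare d′, c and log latency between appearances, and check whether the differences depend on which block came first. Also test each c against zero, because a general liking for "forward" can persist in blocks.

8. For older shuffled sessions, report the d′ effect, but flag criterion and latency differences as possibly due to response association or switching. Obtain a blocked control before interpreting them.

9. Treat this procedure as a precaution. It comes from sparse evidence on inverted faces, the mechanisms are unconfirmed, and it has not been tested on fish or negatives. To verify it, randomly allocate observers to shuffled or blocked sessions with equal trial counts and test the design-by-appearance interaction.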